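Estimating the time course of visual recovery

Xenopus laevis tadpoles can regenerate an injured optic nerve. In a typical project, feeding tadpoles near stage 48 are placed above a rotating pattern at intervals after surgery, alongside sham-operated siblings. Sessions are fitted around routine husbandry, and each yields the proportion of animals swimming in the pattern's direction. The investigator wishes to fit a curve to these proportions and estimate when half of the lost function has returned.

The curve reflects vision only if the animals swim at every session. Each point is the product of two quantities, the proportion with a scorable direction and the proportion of those following. A recent meal often lowers the first, because satiated tadpoles tend to rest. Sessions held after feeding can therefore suggest delayed recovery or even relapse. Omitting resting animals makes the points less precise.

Precede every session with about 24 hours without food, for operated and sham groups alike. Start by transferring them to clean medium, and withhold the test morning's meal. Score after 15 minutes in each direction of rotation, average the two proportions, and feed promptly. Space sessions to allow normal meals in between. The continuous feeding used in avoidance conditioning is unsuitable here.

Before fitting, inspect the motionless counts and confirm that most shams followed on each date. The fast length derives from practice rather than systematic testing, so a pilot should establish that operated animals swim and remain healthy when it is repeated.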